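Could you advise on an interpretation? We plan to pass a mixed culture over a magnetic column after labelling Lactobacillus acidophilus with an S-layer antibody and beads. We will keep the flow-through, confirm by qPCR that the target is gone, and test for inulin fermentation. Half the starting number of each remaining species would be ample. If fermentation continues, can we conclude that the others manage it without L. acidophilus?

You are sorting cells that may be touching, and anything attached to a captured cell tends to leave with it. Other species can indeed cling to L. acidophilus, probably through surface proteins, so an eluate can be less pure than the antibody's specificity suggests. That matters when the captured fraction must be one species, or when the neighbours cannot be spared.

You are keeping the flow-through and have cells to spare, which is just the circumstance in which ordinary depletion suffices. Run the column as planned, with no trypsin treatment. With removal confirmed, continued fermentation would show that the remaining community can use inulin without the target.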